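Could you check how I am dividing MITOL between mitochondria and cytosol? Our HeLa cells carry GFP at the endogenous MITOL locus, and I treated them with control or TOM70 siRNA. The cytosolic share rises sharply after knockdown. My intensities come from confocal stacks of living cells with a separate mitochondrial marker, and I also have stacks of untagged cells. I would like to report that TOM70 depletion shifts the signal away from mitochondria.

A measurement of MITOL's location reflects everything that happened to it up to the moment of reading. In detergent-free homogenates, a substantial share of tagged MITOL can leave mitochondria despite its four transmembrane segments, possibly because p97 keeps extracting it. That is the reason for combining NMS-873 in the lysis buffer with stepwise spins, although the drug's individual effect remains unproven.

Your readings come from living cells. Nothing was broken open, so release after lysis cannot explain them, and ordinary image analysis is appropriate.

Subtract background, using the untagged cells to estimate autofluorescence. Outline each cell and build a mitochondrial mask from the marker channel. Divide the summed GFP intensity inside that mask by the summed intensity of the whole cell. Apply identical settings to both groups, exclude saturated images and compare independent transfections with confirmed knockdown.

If that ratio falls, report the shift as you intended. Dispersal fits the loss of an import receptor. Leave NMS-873 out of the culture medium, where it could block real movement of MITOL.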